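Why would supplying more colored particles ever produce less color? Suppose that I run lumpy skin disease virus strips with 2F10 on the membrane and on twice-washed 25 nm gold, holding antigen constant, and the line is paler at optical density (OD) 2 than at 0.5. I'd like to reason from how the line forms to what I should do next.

Color requires antigen to bind both gold and membrane. Here both seek the same epitope, so extra detector plausibly covers the sites needed for capture. That explanation is unproven, and free antibody could also block them. The fading itself is real in these strips, with higher OD or heavier coating, though other labs' same-antibody results vary.

Since detector dose scales with loading × OD × volume, fix the volume and vary loading (0.5–2 times the stabilizing minimum) against OD (0.5–8), including blanks. Separate epitopes avoid sharing sites, so titrate with 2C6 capture too, and choose it if the blanks are clean.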